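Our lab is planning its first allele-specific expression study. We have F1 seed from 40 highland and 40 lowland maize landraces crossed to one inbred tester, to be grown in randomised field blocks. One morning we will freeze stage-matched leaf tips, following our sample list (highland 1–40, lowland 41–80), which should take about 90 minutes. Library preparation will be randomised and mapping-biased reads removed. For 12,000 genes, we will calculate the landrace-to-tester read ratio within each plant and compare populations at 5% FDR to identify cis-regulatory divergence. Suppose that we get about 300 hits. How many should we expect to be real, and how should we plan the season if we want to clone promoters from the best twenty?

At 5% FDR, 300 hits suggests about 285 real ones, provided that ancestry is the only systematic difference between your groups. The plants grow in randomised blocks, so field position should not separate them, and stage matching deals with development. Later, randomised libraries and read filtering address batch effects and mapping bias. In between, however, every highland leaf is frozen before any lowland leaf, on average 45 minutes earlier.

That is long enough to matter. Morning light, temperature and water status change quickly, and from general plant biology I would expect many transcripts to change substantially over that interval. The within-plant ratio appears to protect you, since both alleles share the same nuclei, but it cancels only influences that scale both alleles equally.

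Suppose the tester carries a promoter variant that makes a gene rise more slowly in the morning, while highland and lowland alleles are identical. The landrace-to-tester ratio might be two early on and approach one as the tester catches up. Because every plant carries that same tester allele, the drift repeats across families and looks like a well-replicated population difference. It would take only 2.5% of your 12,000 genes behaving detectably like this to supply all 300 hits.

The FDR procedure would not catch these, because their ratios really do differ. Choosing the strongest twenty might even favour rapidly responding genes. Nor could you reliably adjust for time afterwards, since the populations never overlap in it. You could spend months cloning highland and lowland promoters that behave identically.

As planned, then, there is no defensible estimate of the real number, and there is a serious risk that most hits would reflect collection order. I am sure of the confounding, though unsure of its size.

Fortunately, the repair is nearly free. Collect block by block in highland and lowland pairs, randomising which comes first, and record each freezing time for the model. If 300 hits emerge from that harvest, expect roughly 285 to be real allelic differences, and schedule your twenty promoters from that list.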